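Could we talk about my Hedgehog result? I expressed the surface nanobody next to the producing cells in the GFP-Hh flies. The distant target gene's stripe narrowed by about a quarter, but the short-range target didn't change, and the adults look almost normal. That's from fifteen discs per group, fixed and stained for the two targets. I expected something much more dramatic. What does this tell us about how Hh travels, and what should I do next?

Your result suggests that the Hh needed for long-range signalling is exposed on its journey and can be partly intercepted. The short-range target probably still gets enough directly from its neighbours, and nearly normal adults are unsurprising because later patterning buffers modest changes. It doesn't distinguish diffusion from cytonemes or carriers, since all could expose GFP.

I'd consider three reasons for the modest effect, likeliest first:

- Capture is incomplete, because the trap saturates or misses the relevant cell surface. Try two copies, or compare apical and basolateral traps.
- Trapped Hh still signals. Look for target expression within trap-expressing cells, and try trapping in the producing cells with hh-Gal4.
- Untagged Hh bypasses the trap. If a wild-type allele remains, fix this first by making GFP-Hh the only source.

The quickest next experiment is extracellular GFP staining at both trap doses. Incubate live discs with antibody on ice for 30 to 60 minutes before fixing, using one that recognises nanobody-bound GFP. Further narrowing with more trap supports limited capture. Strong accumulation without further narrowing suggests continued signalling or a protected pool.

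Fifteen discs is reasonable, but repeat with independent crosses, normalise widths to pouch size, and include the trap in flies with untagged Hh. Measure the L3 to L4 vein spacing too, since it reveals subtle Hh loss in normal-looking wings.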